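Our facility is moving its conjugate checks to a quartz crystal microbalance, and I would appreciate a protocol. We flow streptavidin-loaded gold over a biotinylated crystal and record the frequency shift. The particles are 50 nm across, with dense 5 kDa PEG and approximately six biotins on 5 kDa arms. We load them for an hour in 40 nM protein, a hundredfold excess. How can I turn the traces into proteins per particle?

You need a saturated standard, and your present conjugate is unlikely to be one. PEG chains vary in length, so a small biotin on an arm of the same nominal size is easily screened by longer neighbours. Association can slow from about 10⁷ to 10²–10³ M⁻¹s⁻¹, leaving most particles unloaded whatever instrument reads them.

1. Prepare gold with 3 kDa background PEG and the same number of 5 kDa biotin arms. Letting the biotin project is the most valuable change, and I would adopt it for production too.
2. Choose loading conditions from f = 1 − exp(−kCt), where f is occupancy, k the association constant in the brush, C the protein concentration and t the time. Your current recipe predicts about 1–10%. Any equal-length batch should start at micromolar protein.
3. Load both coatings at 40, 400 and 4,000 nM for an hour, adding particles slowly to stirred streptavidin to limit aggregation.
4. Wash away free protein, which would occupy the crystal, and match gold concentrations by absorbance. Use sizing only to check for clumps.
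5. Fit the initial frequency slope on a fresh surface, and subtract the slope on a blocked one. Final shifts can conceal differences as the crystal fills.
6. Vary the flow. If the slope changes, transport is influencing capture, so lower the surface biotin density.
7. Confirm that the short-background slopes plateau with loading concentration, and take that plateau as your standard.
8. Compute m = N × (slope/standard slope), where N, the saturated loading, is at most six. The empty fraction is exp(−m). For example, a ratio of 0.05 with N = 6 gives 0.3 proteins per particle and about three quarters empty.
9. Repeat with longer loading times. Rising activity indicates slow binding, while a persistently low ceiling suggests permanently hidden sites.

Report these loadings as estimates, since they assume capture is linear in protein count. The kinetic range has a narrow evidence base, so repeat the titration whenever you change particle size, protein or coupling chemistry.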